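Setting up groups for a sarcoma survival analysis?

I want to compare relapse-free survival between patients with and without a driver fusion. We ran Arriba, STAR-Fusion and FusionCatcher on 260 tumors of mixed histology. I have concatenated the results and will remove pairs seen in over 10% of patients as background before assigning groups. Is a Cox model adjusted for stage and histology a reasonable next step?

Your hazard ratio could end up comparing fusion carriers with a "negative" group that contains many more of them. After concatenation, spurious calls from a single tool can push a genuine driver over 10%, erasing it even where all three tools found it. Cox regression is reasonable once you fix the labels.

Go back to the separate outputs, reconcile gene symbols and partner order, and keep a column per tool. Accept a pair when two tools find it in the same tumor. Insisting on three loses real events. Only then calculate background frequency, as patients with an accepted call divided by 260. Raise the cutoff if your histology mix puts any driver near 10%.

Tabulate frequency by tool too. Discount a tool's vote for pairs that it alone reports constantly, and look at who is behind every high frequency, since two tools can share a mistake. Keep established pathogenic pairs with two votes regardless of frequency, and inspect those with one.

These frequency rules rest more on reasoning than on testing, so verify that your clinically confirmed cases land in the positive group, leaving each out of the table in turn.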